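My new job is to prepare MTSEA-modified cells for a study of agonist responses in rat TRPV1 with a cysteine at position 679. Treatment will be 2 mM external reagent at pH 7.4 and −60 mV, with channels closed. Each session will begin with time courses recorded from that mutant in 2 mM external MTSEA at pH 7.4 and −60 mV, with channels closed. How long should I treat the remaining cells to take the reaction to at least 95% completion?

This site makes me pause, because its modification rate cannot safely be scaled from the amount of charged MTSEA. Raising the pH enough to lower that form at least tenfold only halves the rate. If I were carrying a time constant over to another pH or dose, I would need a dilution at fixed pH before trusting the prediction.

Here, though, calibration and treatment share the mutant, concentration, pH, voltage and channel state. The time constant I measure is the one that governs the treatment. I am making no assumption about how rate depends on concentration, and the ordinary exponential calculation is enough.

I will dissolve MTSEA just before use and check the final pH, doing this identically for calibration and treatment. I will use the same internal solution for both, with 40 mM L-cysteine added that day. During calibration, sweeps with reagent will alternate with sweeps without it so that I can correct for rundown. Test responses will be taken after washout, which keeps reversible block out of the measurement, and agonist will be rinsed away before the next exposure.

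Then I will plot corrected current against cumulative exposure time and fit I(t) = I∞ + (I0 − I∞) × exp(−t/τ), where I0 is the starting current and I∞ is the plateau. I should record long enough to see that plateau, since fully modified channels may still conduct, and look over the residuals to confirm that one exponential describes the decay.

The completed fraction is 1 − exp(−t/τ). Setting it to 0.95 gives t = τ × ln 20, or almost exactly three time constants. Four time constants give about 98% and leave some room for variation among cells. I will treat for four times the session's measured τ, wash, and go on to the agonist measurements.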